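A step driven past its best setting can start undoing its own work. I have met this twice in my reading.

When donor bacteria pass an editing plasmid to recipients by mating, extra donors ought to mean extra edits. But standard vectors lack the gene that blocks repeat mating, so recipients can be engaged until they die, and yield drops.

In microbes that turn an acid into an alcohol by way of an aldehyde, a slow aldehyde-making enzyme can outproduce a fast one in the fermenter, possibly because less of the damaging intermediate builds up.

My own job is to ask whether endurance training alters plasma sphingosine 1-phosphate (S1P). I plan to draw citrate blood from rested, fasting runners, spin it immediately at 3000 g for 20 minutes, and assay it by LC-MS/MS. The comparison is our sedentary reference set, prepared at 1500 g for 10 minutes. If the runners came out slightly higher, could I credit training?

I too am treating extra force as free of cost, when it can wake a second process that opposes the first. My spin corresponds to the donor excess or the fast enzyme, though only in pattern. It removes platelets, which store S1P, but also packs red cells, which may release theirs. I could mistake that for training.

So I could not conclude much. In citrate plasma, 2000 g or more for 20 minutes can give slightly more S1P than 1000–2000 g for 10 minutes. Labs disagree, and I should expect that order only if the moderate spin really removes platelets. I will split fresh blood from several donors between both settings, count platelets and compare paired concentrations. The runners' tubes will get 1500 g for 10 minutes, with counts checked against the reference preparation.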